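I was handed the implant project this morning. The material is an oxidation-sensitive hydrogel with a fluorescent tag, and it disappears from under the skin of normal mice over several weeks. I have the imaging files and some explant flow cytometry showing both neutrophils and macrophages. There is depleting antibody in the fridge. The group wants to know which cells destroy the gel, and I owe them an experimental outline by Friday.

The usual move is to deplete neutrophils and credit other cells if the gel still disappears, but that assumes fewer cells must mean slower breakdown. Antibody leaves some working neutrophils, more keep arriving, and those few may make all the oxidant required. I could remove over nine tenths of the responsible cells and see almost nothing.

I'll start by expressing each gel's signal as a fraction of its early baseline, noting any plateau and when it crosses 50%.

If I deplete, I need counts from the gels themselves, early and around the control half-life, with intracellular Ly6G staining. Depleted divided by control gives my residual fraction, and I mustn't round a small one to zero. Macrophages need the same check if I use intraperitoneal clodronate, which can strip monocytes from blood while hardly touching the implant.

Most of my budget should go to the next two experiments. First, I'll take away the oxidative burst using gp91phox-deficient mice, with controls of matching sex and background. However many phagocytes arrive, none will have that oxidase working. NSG mice could add support, but they have too many defects to tell me much about mechanism.

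Second, I'll irradiate normal mice, transplant stem cells, and harvest gels both during the plateau and as the signal turns down. I want to see whether breakdown waits for neutrophils. Alongside that I'll run oxidized alginate, which hydrolyzes and should disappear equally fast with or without irradiation.

What could I then claim? An unchanged curve after depletion leaves the question open. If gels persist without the burst and resume degrading as neutrophils return, I'll write that the results support a key role for functional neutrophils. I still couldn't exclude macrophages, since both manipulations reach beyond one lineage. Specificity would need neutrophil-restricted deletion or rescue with normal neutrophils. This reasoning rests on thin evidence from one material at one site, so I need to see it hold for our gel.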